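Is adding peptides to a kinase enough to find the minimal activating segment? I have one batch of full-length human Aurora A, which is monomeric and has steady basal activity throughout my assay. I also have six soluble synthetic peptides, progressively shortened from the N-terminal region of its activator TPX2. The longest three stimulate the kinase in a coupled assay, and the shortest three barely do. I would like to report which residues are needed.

Rates like these come from an already working kinase, with an increase that depends on how much peptide binds and how well it activates once bound.

A further factor enters when the enzyme itself is truncated and expressed without a partner that keeps it from aggregating. Such a construct can bind yet remain inactive, even when full length reconstitutes, so it needs testing by co-expression. Every well of yours contains the same intact, monomeric, active kinase. Differences between wells cannot reflect how the enzyme was made, and adding peptides is the right experiment.

Confirm the peptide concentrations, then titrate each against fixed kinase and substrate. Include kinase alone and peptide alone, and check that the coupling enzymes are not limiting. Fit the initial rates to v = v0 + (vmax − v0)[P]/(K + [P]), where v0 is the basal rate and [P] is peptide concentration. Use the quadratic binding equation if K approaches the kinase concentration. A larger K indicates weaker binding, and a lower plateau indicates weaker activation. Report the shortest peptide that preserves both.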